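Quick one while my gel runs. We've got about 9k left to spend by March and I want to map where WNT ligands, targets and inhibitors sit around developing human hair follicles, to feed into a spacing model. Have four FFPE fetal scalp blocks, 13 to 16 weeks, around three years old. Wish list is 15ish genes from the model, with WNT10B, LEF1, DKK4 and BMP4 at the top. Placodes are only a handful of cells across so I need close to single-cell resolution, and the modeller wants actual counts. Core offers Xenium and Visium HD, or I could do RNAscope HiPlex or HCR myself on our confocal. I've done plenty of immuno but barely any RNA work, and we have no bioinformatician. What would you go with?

I'd go with Xenium and a small standalone custom panel. It gives you transcript counts and coordinates per cell, the core does the bench work, and Xenium Explorer needs no coding. Visium HD is likely to be too sparse for WNT ligands in such small structures, while 15 genes by HiPlex or HCR means repeated rounds, registration and spot counting.

Tell your modeller now that DKK4, though strong in mouse placodes, will probably sit at background in uncultured human fetal skin. Check your list against human expression data, and include other inhibitors such as DKK1 and DKK2. Before calling DKK4 below detection, validate the probe on WNT3A plus RSPO2 treated human explants.

Check the blocks before ordering. Use H&E to confirm early follicles, since scalp at these ages mixes new placodes with older follicles. Then ask for DV200, ideally above 50% and at least 30%, plus PPIB and dapB RNAscope.

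Get a full quote this week, because the panel and two slides could use most or all of your 9k, and design and delivery can take a couple of months. Trimmed pieces from all four blocks should fit each slide's roughly 10 by 22 mm area. Fill the panel to about 50 genes, including KRT14, EDAR, SHH, SOX2, PDGFRA and AXIN2, and add the segmentation stain if affordable, as placode cells are tightly packed.

If the quote or timing fails, run standard multiplex RNAscope for your top four, swapping DKK4 for EDAR, and count in QuPath.

Either way, include sections cut parallel to the surface to capture spacing, and warn your modeller that detection efficiency differs between genes, so counts aren't absolute.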